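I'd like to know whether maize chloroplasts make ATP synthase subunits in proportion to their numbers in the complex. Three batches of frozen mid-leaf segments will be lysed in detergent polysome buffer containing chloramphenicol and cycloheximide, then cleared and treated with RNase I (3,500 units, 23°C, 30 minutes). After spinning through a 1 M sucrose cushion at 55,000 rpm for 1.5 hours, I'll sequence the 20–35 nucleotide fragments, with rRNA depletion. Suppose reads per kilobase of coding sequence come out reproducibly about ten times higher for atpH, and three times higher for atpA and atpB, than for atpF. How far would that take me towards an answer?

I start from the complex, which has fourteen c subunits (atpH), three each of alpha and beta, and one b (atpF). My 10:3:3:1 is close to 14:3:3:1.

Could fragments protected by other proteins fake that? Chloroplast PPR proteins leave footprint-sized RNAs, including one upstream of atpH. But these mostly lie outside coding sequences, and small complexes pellet poorly through the cushion. To create a tenfold excess, they would have to supply most atpH coding reads as a few sharp stacks. That is unlikely, and distributed coverage with three-nucleotide periodicity would confirm it.

Density also measures synthesis only if ribosomes move at similar average speeds. Pauses or a start-codon peak could weigh heavily on the short atpH gene, so I would recalculate without the terminal codons, using spliced atpF coordinates. This could blur ten versus fourteen, but is unlikely to manufacture the whole pattern.

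I would have good evidence that these four subunits are made roughly in proportion to their numbers in the complex. I could not claim exact matching or a shortage of c. I would next check atpE and atpI, each expected near atpF, and add RNA-seq if I wanted to separate transcript abundance from translational efficiency.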